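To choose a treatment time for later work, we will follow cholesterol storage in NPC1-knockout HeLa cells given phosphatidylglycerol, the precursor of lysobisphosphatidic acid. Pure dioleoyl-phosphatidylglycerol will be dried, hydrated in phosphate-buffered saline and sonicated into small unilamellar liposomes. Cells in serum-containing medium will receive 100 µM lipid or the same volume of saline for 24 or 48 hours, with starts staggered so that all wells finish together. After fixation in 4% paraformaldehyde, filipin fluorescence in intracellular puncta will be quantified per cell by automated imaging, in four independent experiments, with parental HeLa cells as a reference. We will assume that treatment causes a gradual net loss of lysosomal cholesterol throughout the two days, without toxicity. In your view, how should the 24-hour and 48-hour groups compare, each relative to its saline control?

If you picked the wrong time despite good saline and parental controls, where would the error have entered? One candidate is the liposomes themselves. Cholesterol-free phospholipid vesicles can accept cholesterol from cells and serum lipoproteins, and saline cannot distinguish that from an effect of conversion to lysobisphosphatidic acid. At 100 µM some contribution is plausible, although serum already supplies both cholesterol and competing acceptors. But even a large contribution would change the explanation for clearance, while leaving the order of the time points intact. To upset your comparison, it would have to reverse during the second day, which your assumption of continuing net loss excludes. A phosphatidylcholine liposome control matters only when you want to claim specificity for phosphatidylglycerol.

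The other candidate is the imaging. Knockout and parental cells could separate beautifully even if filipin responded poorly to intermediate changes. Very bright puncta might saturate, hiding early loss, or dim ones might fall below the detection threshold, exaggerating later loss. To erase the difference, both treated groups would have to sit at the same ceiling or floor. That is unlikely with unsaturated exposures and gradual clearance from heavily loaded lysosomes. Because all wells finish together, culture age and staining are shared, so filipin's variability should not favour either duration. I would treat the fluorescence as a ranking of storage, without assuming exact proportionality to cholesterol mass.

I expect both treated groups to show less punctate filipin fluorescence per cell than their saline controls, with a modest reduction at 24 hours and a larger one at 48 hours. The two saline groups should stay similarly bright. The 48-hour cells should move closer to parental HeLa, though they need not reach that level or show twice the 24-hour effect. If you want the clearest reduction for later work, choose 48 hours.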